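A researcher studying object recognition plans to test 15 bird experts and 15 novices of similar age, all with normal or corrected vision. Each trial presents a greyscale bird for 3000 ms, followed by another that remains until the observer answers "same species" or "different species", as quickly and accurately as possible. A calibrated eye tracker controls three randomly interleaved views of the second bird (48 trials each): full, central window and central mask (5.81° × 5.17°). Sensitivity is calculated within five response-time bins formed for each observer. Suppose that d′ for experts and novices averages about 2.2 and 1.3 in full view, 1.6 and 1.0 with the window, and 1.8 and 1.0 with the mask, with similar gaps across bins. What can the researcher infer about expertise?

Because d′ separates discrimination from a preference for answering "same" or "different", the gaps can be read as differences in how well the groups tell species apart. Experts lead by 0.9 in full view, 0.6 when only the region around fixation is visible, and 0.8 when that region is hidden. The views are interleaved, so practice, fatigue and study of the first bird should be comparable across them.

However, d′ can rise when people take longer. Could the experts simply be more patient, especially when the mask makes the task awkward? If so, we would expect their lead to come largely from trials on which novices rushed, and to narrow among slower responses as the benefit of extra viewing levels off. Instead, it is similar from the fastest bin to the slowest. The bins are relative to each observer, so they do not match absolute times exactly. Even so, a trade-off would require experts to be substantially slower throughout, with that time alone nearly doubling their masked sensitivity. Both groups had the same instructions and unlimited viewing, and even the novices' most deliberate answers do not close the gap, so this is an unlikely explanation.

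Experts do lose somewhat more with the window than novices do, 0.6 against 0.3, but they also start higher. Both groups retain about three quarters of their full-view sensitivity with the window and about four fifths with the mask, so these means suggest a broadly similar dependence on the two regions.

Provided the gaps are reliable across observers, the researcher can infer that experts discriminate bird species better than novices, whether they use the whole image, central vision alone or peripheral vision alone, and that this advantage is present in both their quick and their slow decisions.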